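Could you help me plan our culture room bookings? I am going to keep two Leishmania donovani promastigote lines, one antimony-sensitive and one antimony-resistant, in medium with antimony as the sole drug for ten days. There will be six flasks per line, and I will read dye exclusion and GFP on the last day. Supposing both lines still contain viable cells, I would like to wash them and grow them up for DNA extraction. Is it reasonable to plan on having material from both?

A hasty verdict from the first week or two after washing could write off flasks that are going to recover. Regrowth after antimony can take five weeks, so leave room in your bookings.

Your expectation itself is sound. Staining becomes a poor guide to recovery in these promastigotes when bortezomib is added partway through antimony treatment. A sensitive line can then look nearly as viable as its antimony-only control and mostly fail to regrow within three weeks, while a resistant line looks almost dead and comes back. Your flasks will receive antimony alone, after which survivors of both kinds of line resume growth in drug-free medium.

Read the dye and GFP as planned. Spin the cells at 1800 × g for 10 minutes to wash them, resuspend them in drug-free growth medium, and incubate at 26 °C. Look for motile promastigotes each week, and give any slow flask six to eight weeks. Plan on DNA from both lines, and harvest each when it reaches your usual density.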